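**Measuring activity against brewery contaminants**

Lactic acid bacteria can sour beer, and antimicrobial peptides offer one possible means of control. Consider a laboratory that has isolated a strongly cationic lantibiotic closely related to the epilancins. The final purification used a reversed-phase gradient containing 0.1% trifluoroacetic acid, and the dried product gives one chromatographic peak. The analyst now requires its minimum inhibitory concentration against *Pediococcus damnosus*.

Counterion exchange should precede the assay. Drying, even repeatedly from water, leaves trifluoroacetate bound to the peptide. This can substantially depress apparent potency without directly affecting growth, and a weight correction does not remedy it.

The solid is dissolved in 2 mM HCl, frozen, and lyophilized overnight. After a minimum of three such cycles, it is reconstituted in sterile water, quantified, and serially diluted. Because the benefit is inferred from epilancin 15X, some original material should be assayed in parallel replicates at matching molar concentrations. One twofold step is inconclusive.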